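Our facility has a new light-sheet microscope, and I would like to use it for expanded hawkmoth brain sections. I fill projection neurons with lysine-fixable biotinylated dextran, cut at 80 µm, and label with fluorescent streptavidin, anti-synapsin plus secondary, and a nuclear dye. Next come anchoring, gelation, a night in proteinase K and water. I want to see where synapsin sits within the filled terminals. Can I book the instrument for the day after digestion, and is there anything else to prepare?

Book it at least four days later than that, and use the time to put the digested gels through both synapsin antibody incubations again.

A light sheet reduces bleaching during imaging, but your losses happen earlier. Some fluorescence disappears during gelation and digestion, and swelling by 3.3 in each direction lowers the concentration of the remainder roughly 36-fold. People tend to dismiss further staining because the enzyme chops up proteins. In fact it can help a good deal, whether by reaching surviving epitopes or by labeling retained pieces of primary.

Here is the order I would use.

1. Stain as planned, including the streptavidin, because tracers fade considerably. Save an unexpanded section per moth.
2. Treat with 0.1 mg/ml Acryloyl-X overnight, gel for 2–2.5 hours at 37 °C, and leave in 8 U/ml proteinase K overnight at room temperature.
3. Clear the enzyme out with PBS washes.
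4. Give the primary again at the concentration and duration you first used. The usual synapsin recipe is two days at 4 °C, at 1:50 in PBS containing 0.2% Triton X-100 and 2% goat serum.
5. Wash, then give the secondary for two days at 4 °C, at 1:250 in PBS containing 1% goat serum.
6. Wash, swell through six 15-minute water changes, and mount.
7. Get each gel's expansion factor E by dividing the mean diameter of ten nuclei by that of ten nuclei of the same type in the saved section.
8. Check that synapsin labeling reaches the middle of the tissue. Check distortion too, using similarity and then B-spline registration of a nucleus imaged before and after.

The improvement is not well quantified, so try it on one moth first. Include gels with no second round, with only the secondary repeated, and with no primary ever. At equal settings and depths, subtract background and multiply mean intensity by E³. If the full repeat beats secondary alone, fresh primary is probably contributing. If only background rises, leave the round out.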